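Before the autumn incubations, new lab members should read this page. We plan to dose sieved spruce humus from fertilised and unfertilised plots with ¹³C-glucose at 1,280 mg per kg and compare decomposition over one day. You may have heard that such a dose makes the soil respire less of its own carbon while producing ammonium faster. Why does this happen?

Native respiration does fall while gross mineralisation rises severalfold, fertilised or not. The leading explanation for the ammonium is microbes raiding organic matter for nitrogen, ahead of internal recycling. Glucose perhaps displaces soil carbon or stored reserves as fuel.

1. Add equal ¹⁵N-ammonium to amended and control jars, because CO₂ misses nitrogen release.
2. Extract parallel sets at 0, 4 and 24 hours, since the label's dilution gives gross mineralisation.
3. Report both fluxes against controls for each plot. If they conflict, call decomposition neither slower nor faster.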